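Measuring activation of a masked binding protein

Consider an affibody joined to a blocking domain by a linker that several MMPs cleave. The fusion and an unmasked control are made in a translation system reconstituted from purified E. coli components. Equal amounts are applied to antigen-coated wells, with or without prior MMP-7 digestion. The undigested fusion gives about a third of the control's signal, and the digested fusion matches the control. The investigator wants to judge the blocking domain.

Such background can mislead when protein comes from HEK-293T, whose MMP-2, -11, -15, -16 and -17 can cause nearly complete activation. There, marimastat leaves residual activity, and full masking calls for a five-gene knockout, although findings vary among laboratories and need local confirmation.

A reconstituted translation system contains no MMPs, however, and the readout involves no cells. The ordinary interpretation therefore holds. Calculate leak as (undigested − blank)/(unmasked − blank), confirm on a blot that the undigested fusion is intact, and strengthen the blocking domain if that leak is unacceptable.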